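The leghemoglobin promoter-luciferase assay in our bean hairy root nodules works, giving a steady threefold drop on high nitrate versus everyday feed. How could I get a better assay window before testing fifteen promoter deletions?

I'd first check the nitrogen in your everyday feed, since even 0.5 mM nitrate, which allows good nodulation, may already be repressing the promoter and dimming the controls.

- If it contains nitrogen, raise plants nitrogen-free from inoculation, then compare 10 mM potassium nitrate with 10 mM potassium chloride. For existing plants, flush the pots and feed nitrogen-free for seven to ten days, though recovery may be incomplete. The gain in bean is uncertain, so keep an everyday-feed group to check.
- If it's already nitrogen-free, try harvesting at two, three and four days, choosing the latest time when nodules remain pink. Destabilized luciferase helps if the signal lags behind the mRNA.
- Pool similarly aged nodules from eight to ten independent roots, and normalize to a constitutive reporter on the same T-DNA.

Pilot this with the full-length promoter, measuring native leghemoglobin mRNA alongside. If that also drops only threefold against nitrogen-free controls, go ahead, since a steady threefold will reveal deletions that abolish the response.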